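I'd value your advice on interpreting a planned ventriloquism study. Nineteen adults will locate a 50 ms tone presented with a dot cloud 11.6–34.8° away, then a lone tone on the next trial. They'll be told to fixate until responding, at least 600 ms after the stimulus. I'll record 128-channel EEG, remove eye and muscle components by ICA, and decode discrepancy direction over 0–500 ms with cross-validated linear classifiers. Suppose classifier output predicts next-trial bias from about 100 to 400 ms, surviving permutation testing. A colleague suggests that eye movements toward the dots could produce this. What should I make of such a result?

The colleague's mechanism is physically reasonable. The eye is an electrical dipole, so a gaze shift toward the dots produces a lateralised voltage that could track discrepancy. To explain the result, however, that voltage must survive each step of the procedure and appear at the right time.

The fixation instruction covers the whole analysis window, and a brief stimulus offers little to look at by the time a saccade lands. Holding fixation can still leave small, directionally biased microsaccades, but these mostly follow an initial suppression and emerge after roughly 200 ms. Ordinary saccades typically take about 150–250 ms. ICA then removes horizontal eye signals particularly well, although it can leave residue and discard some frontal brain activity. An ocular explanation would therefore need unusually early, consistent movements that escaped cleaning. Sustained gaze shifts should also persist or grow toward the response, whereas this effect fades at 400 ms. Strong zero-phase filtering could smear a late artefact backwards, but ordinary settings are unlikely to move it that far.

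The dots also do something besides creating a discrepancy: they evoke a lateralised visual response. Since discrepancy itself drives the aftereffect, any signal encoding it can predict bias without causing it. This limits the mechanistic claim, though the signal would still be neural. Adding stimulus positions to the model would show whether classifier output explains further trial-to-trial variation.

The result is best read as brain activity that carries information about the audiovisual arrangement and predicts the subsequent bias, with eye movements an unlikely explanation. Running the same analysis on the discarded ocular components, and checking that the classifier's scalp pattern is not concentrated beside the eyes, would answer the colleague cheaply. The study can proceed as planned, with the finding described as a neural correlate of the aftereffect.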